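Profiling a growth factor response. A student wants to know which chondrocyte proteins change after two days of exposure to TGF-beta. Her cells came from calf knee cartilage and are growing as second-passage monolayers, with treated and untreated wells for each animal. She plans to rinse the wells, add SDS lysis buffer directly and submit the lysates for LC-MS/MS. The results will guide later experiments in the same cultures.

Harvesting distorts a chondrocyte proteome when living cells spend hours being digested out of cartilage. To measure their state in the joint, one would first fix the tissue in 0.1% paraformaldehyde for 2 hours at 4°C. These cells, however, are already in monolayers, and the question concerns the cultures themselves. No digestion separates treatment from lysis, so fixation adds nothing. The student should proceed as planned, rinsing away the medium with cold PBS, lysing promptly with protease inhibitors, and comparing treated with untreated log2 intensities, paired by animal.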